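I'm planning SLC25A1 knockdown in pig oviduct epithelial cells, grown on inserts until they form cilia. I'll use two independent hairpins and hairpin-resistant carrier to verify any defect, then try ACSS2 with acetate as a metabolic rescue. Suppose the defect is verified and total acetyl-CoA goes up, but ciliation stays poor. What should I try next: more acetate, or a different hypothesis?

Best answer: Off-target knockdown would be most people's guess, but your second hairpin and add-back address it. Notice instead that you'd have restored the quantity of a metabolite while changing its source. Material from different enzymes probably enters different working pools, and the sum tells you little about any one of them.

Your cells may need the acetyl-CoA that ACLY cuts from citrate to switch on ciliary genes. More acetate wouldn't provide that, and dropping the hypothesis could mean abandoning the right one. Human airway basal cells with this knockdown actually make fewer ciliated cells on the bypass, although ACSS2 increases their acetyl-CoA, and they recover partly when citrate is let in. Whether oviduct does likewise needs testing.

Try citrate next. Check for SLC13A5, express it if it's scarce, and compare cultures with and without citrate, verifying a rise inside the cells. Also knock down ACLY separately, and give the bypass to control cells to see whether it does harm by itself. If citrate brings back ciliated area and ACLY loss copies the defect, you have support for dependence on the citrate route.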